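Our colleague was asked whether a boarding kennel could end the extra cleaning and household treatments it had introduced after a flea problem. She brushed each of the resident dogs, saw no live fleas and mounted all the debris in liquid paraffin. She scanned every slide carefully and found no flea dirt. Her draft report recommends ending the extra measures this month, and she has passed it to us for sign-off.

The recommendation should wait for a wet-paper test. Any contamination left after control is likely to be light, which is where slides perform worst. Microscopy alone can overlook around half of the dogs that the two tests together would flag, probably because an isolated fragment blends into the debris, while dissolved blood makes an obvious ring.

The oiled material cannot be reused, so she should brush each dog vigorously again, exclude bloody crusts, discard the hair and split the dry debris. She should sprinkle half onto white blotting paper, add three drops of water, allow ten minutes of drying and tap the back before looking for reddish halos. The remainder should be scanned in paraffin at ×40 total magnification for dark red, round or comma-shaped particles.

Even one finding on either test makes that dog positive and argues against stopping yet. A halo without a slide finding calls for a skin check, since blood from scratches also stains. If both tests are negative throughout, the report should say "not detected", which does not prove that fleas are gone.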